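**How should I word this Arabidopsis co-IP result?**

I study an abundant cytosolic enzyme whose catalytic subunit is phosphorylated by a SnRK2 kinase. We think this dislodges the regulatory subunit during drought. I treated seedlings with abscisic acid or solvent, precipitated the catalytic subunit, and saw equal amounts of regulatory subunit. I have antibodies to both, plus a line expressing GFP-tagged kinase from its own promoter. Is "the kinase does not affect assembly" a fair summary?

**Best answer:** That goes beyond your data. Take your tagged line, pull down the kinase with anti-GFP, and compare the ratio of regulatory to catalytic subunit with and without hormone.

Your enzyme is abundant, so the kinase may be holding only a sliver of it. Precipitating the catalytic subunit mixes that sliver with everything else. The visible loss is approximately the bound fraction times the proportion disrupted, so at 1% occupancy even total disruption costs you just 1% of the band.

Grind enough seedlings for several milligrams of protein, add phosphatase inhibitors, and check that the interaction tolerates your detergent. Run untagged seedlings for background and verify equal inputs. Then quantify all three proteins. You are looking for less regulatory subunit per catalytic subunit, with constant catalytic subunit per kinase. A proportional loss of both only shows weaker recruitment.

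I am extrapolating from limited mammalian work, so test whether any shift needs kinase activity. It could also reflect the kinase favoring lone catalytic subunits. If nothing comes down, the contact may be too fleeting for this assay.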